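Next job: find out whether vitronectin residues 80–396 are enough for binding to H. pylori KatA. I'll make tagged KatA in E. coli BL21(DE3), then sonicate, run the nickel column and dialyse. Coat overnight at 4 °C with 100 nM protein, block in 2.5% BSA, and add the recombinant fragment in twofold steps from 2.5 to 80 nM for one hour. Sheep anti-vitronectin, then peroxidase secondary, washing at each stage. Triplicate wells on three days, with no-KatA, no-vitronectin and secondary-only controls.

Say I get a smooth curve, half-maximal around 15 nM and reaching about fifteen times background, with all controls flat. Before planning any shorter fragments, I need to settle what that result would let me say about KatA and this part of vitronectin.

Following KatA from the lysate, I expect a few E. coli proteins to accompany it through the nickel column, survive dialysis and coat the plate. The no-KatA wells lack those too, so they cannot exclude them. But in a reasonably pure preparation, each would occupy little surface, and one would have to bind vitronectin tightly enough to supply most of a fifteenfold signal. That is possible, but much less likely than binding by the dominant protein.

At detection, I wonder whether KatA's haem could generate colour or its catalase activity consume the peroxide. Flat no-vitronectin wells exclude the first. The second would reduce signal at a constant KatA coating and could not create a rising curve. The fragment itself isn't appreciably sticking to plastic or BSA, given the flat no-KatA wells.

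I would conclude that residues 80–396 are sufficient to bind immobilised recombinant KatA, and go on to shorter fragments. I would report 15 nM as apparent half-maximal binding, since coating, washing and any fragment multimers can separate it from a solution dissociation constant. The result leaves open whether other vitronectin regions contribute and whether binding occurs on intact H. pylori.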